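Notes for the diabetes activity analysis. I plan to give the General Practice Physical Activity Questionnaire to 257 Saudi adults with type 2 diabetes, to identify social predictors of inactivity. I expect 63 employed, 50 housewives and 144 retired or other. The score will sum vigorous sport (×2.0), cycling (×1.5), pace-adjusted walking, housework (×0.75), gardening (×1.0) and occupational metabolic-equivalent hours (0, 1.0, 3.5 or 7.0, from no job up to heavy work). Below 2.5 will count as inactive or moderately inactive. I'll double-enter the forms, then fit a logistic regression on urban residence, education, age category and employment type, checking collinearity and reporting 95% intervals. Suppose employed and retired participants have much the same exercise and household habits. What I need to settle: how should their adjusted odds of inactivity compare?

Let's write the score as two pieces: points from exercise and household activity, plus points from work. We are supposing that the first piece is much the same in employed and retired people, so it is tempting to expect an odds ratio near one. But the second piece doesn't cancel, because retired people get zero while employed people get 1.0, 3.5 or 7.0.

Now we draw the cutoff at 2.5. A retired person needs all 2.5 points from other activities, whereas someone in the lowest job category needs only 1.5. Anyone scoring 3.5 or 7.0 for work cannot be classed as inactive at all. If we give two people two hours of housework each, worth 1.5 points, the retired one is inactive and the desk worker reaches the active side with identical habits.

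Could this be too small to matter? That would require nearly all the workers to hold the lowest-scoring jobs and very few people to score between 1.5 and 2.5 outside work. One point is 40% of the threshold, so a material shift is likely. Adjusting for age, education and residence won't remove it, and a collinearity check won't detect it, because the overlap is between a predictor and the definition of the outcome. Age overlapping with retirement may widen the interval, but leaves that problem intact.

We should therefore expect lower adjusted odds of inactivity in employed participants, with an employed-to-retired odds ratio below one, possibly far below if active jobs are common. Some of those points reflect real exertion at work, but the association is built into the score and cannot establish employment as an independent social predictor. To compare habits, we should refit using a score without the occupational term and a suitable prespecified cutoff. Under our supposition, that odds ratio should be near one.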